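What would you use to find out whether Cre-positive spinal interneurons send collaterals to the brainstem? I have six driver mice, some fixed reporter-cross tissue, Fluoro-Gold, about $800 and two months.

I'd inject Fluoro-Gold into the brainstem and look for labeled Cre-positive spinal neurons, provided your six mice also carry a reporter. If they are driver-only, as it sounds, spend the money on one Cre-dependent AAV and trace forward from the cord. That also avoids having to guess the target.

- Order a ready-made aliquot of AAV8 or AAV9 FLEX-tdTomato now, usually a few hundred dollars, and keep the rest for anti-RFP and supplies. Avoid AAV1, which can spread transsynaptically.
- Pilot two mice, with two or three unilateral injections of 150 to 250 nL in the relevant segments, at a few times 10^12 genomes per mL. Inject slowly and wait five minutes before withdrawing.
- Perfuse at three weeks, cut at 40 to 50 µm and immunostain. Even if the ascending tracts seem empty, look for branching, beaded axons, particularly in the lateral reticular nucleus, medullary reticular formation and parabrachial area. Check that brainstem somata are unlabeled, since retrograde uptake would confuse the source.
- Inject the remaining four by week five. Five to seven days before perfusion, put about 50 nL of 2% Fluoro-Gold into the best target, if your protocol covers a second surgery. Double-labeled spinal somata confirm the projection.

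Calling these collaterals requires showing that the same neurons also branch in the cord, since bulk labeling could reflect separate local and ascending populations. Look for local branches leaving the axons of double-labeled cells in thick sections. Alternatively, add a second retrograde tracer such as CTB at their spinal target, bearing in mind that damaged passing fibers can take it up.

While the virus ships, use the fixed tissue to choose segments and test your antibody. It can't establish where brainstem axons originate, because every cell with a history of Cre expression is labeled. Go ahead with the virus even if the brainstem looks empty, since a reporter that shows dense tracts well may miss thin collaterals.

Before ordering, confirm that your driver still expresses Cre in adults, as many developmental interneuron lines don't. If it doesn't, borrow live reporter-cross mice and use Fluoro-Gold, since breeding would take too long.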